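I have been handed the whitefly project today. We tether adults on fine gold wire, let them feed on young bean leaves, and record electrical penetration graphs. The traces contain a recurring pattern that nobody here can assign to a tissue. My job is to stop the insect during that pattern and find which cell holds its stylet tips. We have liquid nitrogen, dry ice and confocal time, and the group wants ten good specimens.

My first thought is to pour nitrogen on the whitefly, since that should freeze it fastest. But the stream would probably knock it off and pull out the stylets, my only pointer to the cell. I need the blade as a shield, so I will hang the insect underneath and pour on the upper face.

That means anchoring the wire to a rotatable leaf holder, so that everything turns together. Once the whitefly grips, I will invert the leaf, check the signal, and pour during the pattern while still recording. Powdered dry ice goes on immediately. The leaf then gets at least two days in 95% ethanol at −78.5 °C, at least one at −20 °C, and slow warming. I must keep leaves without bodies, since stylets may remain embedded.

Even with aphids, only one freeze in two or three retains stylets. I will book 20 to 30, plus spares for dissection losses. The advice comes from experience with small aphids on thin melon leaves, so I will check whitefly retention in a pilot first.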